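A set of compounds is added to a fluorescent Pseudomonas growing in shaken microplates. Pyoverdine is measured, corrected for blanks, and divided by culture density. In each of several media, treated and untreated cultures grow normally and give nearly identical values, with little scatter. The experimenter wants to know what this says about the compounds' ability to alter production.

Declaring them inactive could mistake the vessel's limit for the cells' response. Suppose, as a simplified model, that cells could make P, treatment leaves fraction f, and poor aeration caps output at C. The treated-to-control ratio is R = min(fP, C) / min(P, C). For an inhibitor with fP above C, R equals 1, however many media you try. Revealing f requires lifting the cap. Therefore, retest every compound in flasks one-tenth full at about 180 rpm, beside matched plates, and compare R and its confidence interval using each format's own controls.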